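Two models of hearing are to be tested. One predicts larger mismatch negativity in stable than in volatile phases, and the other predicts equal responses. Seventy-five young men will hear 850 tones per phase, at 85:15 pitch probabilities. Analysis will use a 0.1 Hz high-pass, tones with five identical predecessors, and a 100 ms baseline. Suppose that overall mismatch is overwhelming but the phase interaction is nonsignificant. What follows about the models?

**Model answer.** The rivals agree about a large effect and disagree only about a small adjustment to it. Evidence for their shared prediction cannot separate them. Moreover, whenever exclusions leave the disputed quantity poorly measured, the model predicting no difference tends to appear successful by default.

Here the history requirement retains about 57 deviants per phase before rejection, and gentle filtering leaves them noisy. That is plenty for overall mismatch, but the interaction carries about double the measurement error and can be missed even in a sample this large. Nonsignificance alone therefore decides nothing, and could lead to the rejection of a correct context-sensitive model.

A fairer test would specify in advance that only two identical tones need precede a deviant, with third tones of runs serving as standards in both phases. This provides about 108 deviants per phase with preprocessing unchanged. The five-tone rule should be secondary, and a comparable estimate with broader uncertainty under it would suggest inadequate power. The models should then be judged against the two-tone estimate and its confidence interval, with preceding run lengths matched across phases to check that simple repetition doesn't explain any difference.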